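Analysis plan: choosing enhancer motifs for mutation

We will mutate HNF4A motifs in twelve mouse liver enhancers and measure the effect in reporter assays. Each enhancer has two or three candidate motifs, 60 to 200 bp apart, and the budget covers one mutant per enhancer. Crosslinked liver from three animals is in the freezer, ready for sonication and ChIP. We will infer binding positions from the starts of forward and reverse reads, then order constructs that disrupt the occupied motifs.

The choice of mutant depends on forward 5′ ends falling left of each crosslink and reverse ends falling right. On-bead Tn5 tagmentation would save time, but it can put both strands on both sides and favor longer inserts, so we could mutate the wrong motif. We will therefore ligate adapters to the sonicated ends.

Chromatin will be sheared consistently to short fragments. After elution, crosslink reversal and purification, we will end-repair, A-tail, ligate with T4 DNA ligase and index by PCR. We will remove adapter dimers, retain short inserts and sequence paired-end.

Because evidence on this effect covers few factors, a pilot will check strand separation at strong, isolated motifs in 200 bp and 2 kb windows. From those plots we will estimate the lobe separation d, shift forward ends right and reverse ends left by d/2, smooth, and call summits.

Summit-to-motif distances and agreement among animals will set the assignment tolerance. Candidates closer together than that will be reported as unresolved, and their constructs will be deferred.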